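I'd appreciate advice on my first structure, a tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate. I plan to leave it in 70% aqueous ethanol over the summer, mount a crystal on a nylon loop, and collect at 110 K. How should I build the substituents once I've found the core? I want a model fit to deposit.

Your compound will spend months dissolved before you look at it, and unattended solutions can keep reacting until little of the original remains. The enzyme ACE2 similarly loses its purification tag during culture, probably by cutting it off itself. Your vial may also outlast part of your molecule, leaving you to deposit atoms that are no longer present.

In this salt, CF₃ can become COOH after weeks in wet ethanol, though the rate is unknown. Save some starting solid now. At harvest, compare it with the liquor and washed crystals by high-resolution negative electrospray, checking for a mass 23.998 Da lower.

Build the core without that group's terminal atoms. Two difference peaks about 123° apart around a planar carbon call for oxygens. Three peaks or a ring, together with the parent mass, justify fluorines, and only then should you try a disorder model.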